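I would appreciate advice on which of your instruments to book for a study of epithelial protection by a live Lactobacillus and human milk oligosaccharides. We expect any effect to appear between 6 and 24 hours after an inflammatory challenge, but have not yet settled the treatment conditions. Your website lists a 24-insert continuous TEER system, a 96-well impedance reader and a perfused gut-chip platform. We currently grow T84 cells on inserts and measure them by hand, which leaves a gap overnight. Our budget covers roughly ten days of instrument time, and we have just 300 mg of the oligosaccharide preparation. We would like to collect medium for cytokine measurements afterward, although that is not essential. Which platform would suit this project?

We recommend the 24-insert continuous TEER system. It covers your overnight gap, keeps your established model, and allows basolateral challenge and cytokine sampling from both sides.

Grow the monolayers beforehand, staggering the seeding, and book four 48-hour runs with two days spare. Use the first to choose conditions, then three to confirm. Try tenfold steps from 10⁴ to 10⁸ cfu/mL under challenge, with and without about 5 mg/mL oligosaccharides. The bacteria multiply overnight, so joint protection can peak near 10⁵ and vanish at high doses, though your strain and challenge may differ. Record every 15 to 30 minutes and check final pH, but choose by protection, since acidified wells can still be protected.

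At 200 µL apically, each insert needs 1 mg, so all four runs take under 100 mg. Please confirm that your inserts fit before seeding.

The 96-well reader is better for screening dozens of conditions, but lacks basolateral access. The chip would use too much setup time and material unless flow is essential.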